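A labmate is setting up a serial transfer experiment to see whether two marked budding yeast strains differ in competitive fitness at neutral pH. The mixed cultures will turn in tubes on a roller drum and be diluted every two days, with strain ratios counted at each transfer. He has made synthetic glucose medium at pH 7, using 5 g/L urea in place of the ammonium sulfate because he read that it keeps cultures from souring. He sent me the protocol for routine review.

Urea alone can greatly delay and slow growth while lifting pH, so his competition might mostly measure urea use. Returning to ammonium with plenty of buffer is no cure, since citrate-phosphate at around 35 mM prolongs lag at pH 7.

I recommend 2.5 g/L urea alongside 2.5 g/L ammonium sulfate. Their pH effects mostly offset each other, and growth stays normal. He then needs just 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, followed by pH adjustment and sterile filtration. Roller tubes are untested, so he should first follow growth and pH through one cycle.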